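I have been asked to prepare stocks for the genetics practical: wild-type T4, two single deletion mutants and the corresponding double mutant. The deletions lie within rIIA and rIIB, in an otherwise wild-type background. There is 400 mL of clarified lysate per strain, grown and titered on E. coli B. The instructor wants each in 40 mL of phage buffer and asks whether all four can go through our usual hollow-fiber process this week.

A double deletion makes me check what the particles are missing. The T4 strains I would keep away from the pump are gp24 bypass mutants that also lack Hoc. They can be retained by the membrane and still lose infectivity, so I would default to size exclusion for them and require a pilot before filtration.

These deletions are in the rII genes, which affect lysis and growth on lambda lysogens. Neither gene encodes part of the capsid shell. All four strains have normal vertices, normal major capsid protein and their Hoc, so I have no reason to expect different behavior under flow. Separate columns would only dilute stocks that I need to concentrate.

I will use the usual process for all four, cleaning between strains and running wild type last, since carryover would spoil the students' crosses. As always, I will titer the products on E. coli B and divide output titer times output volume by input titer times input volume. Our normal wild-type recovery is a fair planning figure, and I can tell the instructor yes.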